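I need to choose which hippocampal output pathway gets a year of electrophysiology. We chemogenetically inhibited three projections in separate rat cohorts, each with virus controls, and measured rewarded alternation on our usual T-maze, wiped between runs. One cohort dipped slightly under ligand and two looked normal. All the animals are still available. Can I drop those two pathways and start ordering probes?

Keep all three for now. A partly silenced rat can alternate by recognizing the look or feel of the arm it just visited, even after wiping, so your shortlist could discard a pathway that matters.

Retest on a symmetrical cross maze with clear room landmarks, both stationary and rotated, after at least four drug-free rotation sessions. Run the sample from south with north blocked. Remove the rat and turn the apparatus 90° or 180°, varying angle and direction unpredictably. Block the new north arm, release from south again, and reward the room position opposite the sample. The arms' own features now give no reliable guidance. Aim for a 10-second delay with equal handling in both versions, and counterbalance drug and task order.

Provided controls stay well above chance, base your choice on each cohort's virus-by-drug effect and its uncertainty in both versions. Treat performance as spared only if Bayes factors favor no effect with rotation too. Evidence for the added sensitivity is limited, so check it through the virus-by-drug-by-task interaction.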